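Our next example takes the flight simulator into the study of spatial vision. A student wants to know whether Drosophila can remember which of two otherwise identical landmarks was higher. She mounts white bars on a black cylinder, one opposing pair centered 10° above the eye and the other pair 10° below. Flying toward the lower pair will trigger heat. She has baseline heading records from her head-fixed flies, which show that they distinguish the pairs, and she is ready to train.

On a black background, memory scores depend strongly on where patterns fall on the retina, while discrimination changes little. Her baseline records therefore cannot tell her whether the layout will support memory. Neither can heat avoidance during training. With patterns centered around eye level, flies may pass both checks and retain next to nothing.

For a height task, she should start with the average elevation at +10°. She keeps the separation and moves the centers to 0° and +20°. Since height equals radius times the tangent of elevation, one pair sits level with the eye and the other 0.364 radii above it.

Those angles assume a level head. Ten degrees of upward pitch would cancel the move in the frontal field, so she levels each head under a scaled eyepiece, with the clamp at its working angle.

The recommendation rests on young females of a single strain. To check it, she shifts the average from −20° to +30° in 10° steps, using different flies each time. She chooses by (safe time − punished time)/total time after the heat is off, and verifies her choice in another batch.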